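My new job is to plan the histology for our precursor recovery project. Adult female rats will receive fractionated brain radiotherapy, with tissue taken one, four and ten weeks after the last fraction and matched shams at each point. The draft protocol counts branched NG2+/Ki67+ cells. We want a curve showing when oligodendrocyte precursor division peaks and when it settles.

What catches my eye is that only NG2 and shape identify these cells, over a period when microglia may be dividing too. In adult males, dividing microglia can label for NG2 and mostly keep their arbors. In young ones, they jump around eightfold a week after a single 10 Gy dose, and the rise has largely faded by ten weeks. We have females and fractions, but my hunch is that some of an early peak would be microglial.

So I need Iba1 alongside NG2 and Ki67 on a few treated and sham brains per time point, plus single stains and a no-NG2-primary slide. I'll step through at 0.5 µm, looking for Iba1+ cytoplasm wrapping each dividing nucleus. That gives me c, the Iba1+ share of double-positive cells. Each fold change then gets multiplied by (1 − c_treated)/(1 − c_sham).

If c amounts to much, my first stab will be separate Iba1− and Iba1+ curves, with PDGFRα on spare sections to test the split. I'll run this pilot before committing the series.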